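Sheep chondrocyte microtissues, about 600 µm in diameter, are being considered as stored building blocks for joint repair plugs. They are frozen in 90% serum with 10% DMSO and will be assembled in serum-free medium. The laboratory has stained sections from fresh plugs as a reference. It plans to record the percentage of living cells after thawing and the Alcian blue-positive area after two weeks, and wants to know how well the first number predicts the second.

The answer follows from where the cells sit. For uniform cell density, cell number scales with volume. A sphere of radius R with a dead shell of thickness t therefore has viability

V = (1 − t/R)³.

Taking R = 300 µm and t = 10 µm gives about 90%. Yet microtissues touch only at their surfaces, so each joint would contain two dead layers pressed together. Dead cells make no glycosaminoglycan and apparently remain caught in the matrix. Pale seams can thus outlast two weeks of culture and reduce the stained area despite a reassuring V.

Next consider what could create that shell. Direct dilution into serum-free medium withdraws DMSO and protein together, and the outer cells meet the change first. The presumed cause of death is the abrupt fall in oncotic pressure, the osmotic pressure due to protein. It follows that protein should stay constant while DMSO leaves, and only then decline. With all solutions warm:

1. Thaw at 37 °C.
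2. Wash each 1 mL vial's contents in 10 mL of DMSO-free medium containing 90% serum.
3. Soak in 50% serum for five minutes.
4. Soak in 10% serum for five minutes.
5. Wash and resuspend in serum-free chondrogenic medium.
6. Fuse at 2% oxygen, preferably using microtissues cultured for five days. Older ones fuse less well, and 20% oxygen also causes pale joints.

The geometry is firm, but the mechanism is unproven, since added washes also alter DMSO removal. The evidence is slight, so measure the effect in sheep tissue. Prepare stepped, directly diluted and never-frozen groups matched for animal, age and oxygen. Map dead cells by confocal live/dead imaging with an ethanol-killed control, then examine joints and stained area fraction on day fourteen. Resazurin alone cannot settle this, as its signal may drop after thawing even in viable tissue.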